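Collagenase chops collagen into pieces that ordinary mass spectrometry searches miss. Yet I read that collagen IV remains among the strongest signals from tissue support membranes dissolved with it, probably because the molecule's resistant ends are detected so well.

Microscopists have a similar surprise. Strongly expressed fluorescent proteins can still glow after formalin and paraffin embedding, probably because a fraction of a large supply is enough. In each case, damage to the whole says little about the part being detected.

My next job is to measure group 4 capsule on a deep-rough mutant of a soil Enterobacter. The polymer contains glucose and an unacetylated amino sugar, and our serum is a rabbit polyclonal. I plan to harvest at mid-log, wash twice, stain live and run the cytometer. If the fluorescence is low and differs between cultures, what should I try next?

I chose live cells on the untested belief that processing would ruin my target. Formalin is my collagenase, and the many epitopes on a repeating polymer may be my resistant ends.

There is also a reason to fix that neither reading supplies. In another deep-rough strain, fixed cells stain more brightly and consistently than live ones, probably because formaldehyde links the capsule's amino groups and keeps it in place. I can only suspect that here, but I might be rinsing capsule away and blaming poor production.

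So I would split several cultures, pellet once, and put half straight into PBS with 0.5% formalin, agitating overnight at room temperature before any washing or staining. Fixing afterwards would be too late. I'll adopt fixation if it lifts and steadies the signal while polymer-negative cells and preimmune serum stay blank.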